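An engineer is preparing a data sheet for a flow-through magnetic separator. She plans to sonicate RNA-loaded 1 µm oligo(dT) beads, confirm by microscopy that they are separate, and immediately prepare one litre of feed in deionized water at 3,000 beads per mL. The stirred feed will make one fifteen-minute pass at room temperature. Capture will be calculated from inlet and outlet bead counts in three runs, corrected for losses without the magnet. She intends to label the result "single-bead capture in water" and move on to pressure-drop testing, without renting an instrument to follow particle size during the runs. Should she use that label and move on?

The label would be wrong if beads joined into clusters before capture, since clusters move faster in a magnetic gradient. They start out verified as separate, so the issue is how often they can meet in fifteen minutes.

At 3,000 beads per mL, neighbours are about 0.7 mm apart, or 700 diameters, and the volume fraction is roughly two parts per billion. The Brownian collision coefficient in water is about 10⁻¹¹ mL per second, giving each bead around three chances in 100,000 of meeting another in 900 seconds. Stirring at a shear rate of 100 per second raises that to a few in 10,000, and even tenfold stronger shear leaves it below one percent. These estimates assume that every collision sticks, so RNA bridging cannot make matters worse. Deionized water also strengthens repulsion between the negatively charged surfaces.

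The magnet could extend the reach of each bead through dipole attraction, which causes chaining in ordinary bead work. That force falls with the fourth power of distance, however, and matters over micrometres to perhaps tens of micrometres, far short of the spacing here. Beads will meet on the collecting surface, but by then they have already been captured. The entire feed of three million beads would cover only a few square millimetres, so deposits are unlikely to alter the field or flow appreciably.

Low salt may release some RNA from the oligo(dT), but that leaves the magnetic content unchanged and barely affects drag. Settling, at under a micrometre per second, is overwhelmed by stirring, and adhesion to tubing is covered by the correction without the magnet.

It is very likely that the measured capture will be that of individual beads. She should use the label, state the concentration and flow rate alongside it, and move on to pressure-drop testing without renting the instrument.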